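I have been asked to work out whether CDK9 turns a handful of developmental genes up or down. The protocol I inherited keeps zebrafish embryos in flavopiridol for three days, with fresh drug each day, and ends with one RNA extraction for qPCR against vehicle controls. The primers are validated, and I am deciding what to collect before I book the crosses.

A quick endpoint answer could have the sign backwards. Polymerase II Ser2 phosphorylation can return despite fresh drug, and an initially lowered gene can finish above control. A final blot alone won't protect me, because transcripts can also rebound while phosphorylation stays down.

So I need RNA and protein within the first few hours, midway and at harvest. I'll divide normalised phospho-Ser2 in treated fish by that in vehicle siblings, then take each gene's direction from the earliest sample clearly below one. I'll record any later reversal as possible adaptation.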